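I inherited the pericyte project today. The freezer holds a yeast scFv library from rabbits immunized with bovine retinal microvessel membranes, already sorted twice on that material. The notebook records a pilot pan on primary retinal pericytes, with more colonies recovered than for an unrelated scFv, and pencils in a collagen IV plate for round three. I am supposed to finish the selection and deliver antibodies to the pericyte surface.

I should subtract on pericyte-made matrix before every pan, beginning with round one. Those vessel membranes probably brought basement membrane along, so matrix binders might outnumber the clones I want. Pericytes deposit matrix in culture, which means the pilot would look good either way. Collagen IV in round three offers too few antigens, too late.

This week I'll give 90% confluent pericytes 4–6 days of 500 kDa dextran sulfate at a dose they tolerate. I'll remove the cells with a brief treatment of 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse thoroughly, and stain a spare well for matrix.

Induced yeast will get two hours on blocked matrix, at 4°C in PBS with 1% BSA. Whatever stays free, plus two washes, goes onto live pericytes for two hours. After three washes, I'll regrow what the cells hold.

I'll count the fraction of applied yeast each surface retains and continue until cells clearly beat both matrix and the unrelated scFv. The evidence behind this is slim, so I'll also check individual clones on both surfaces.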